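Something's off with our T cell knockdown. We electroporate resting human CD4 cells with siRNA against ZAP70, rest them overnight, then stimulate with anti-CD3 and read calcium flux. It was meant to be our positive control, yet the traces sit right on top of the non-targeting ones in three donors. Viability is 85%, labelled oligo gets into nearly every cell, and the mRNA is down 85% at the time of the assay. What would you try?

Most likely the ZAP70 protein is still there. It is fairly stable, and resting T cells do not dilute it by dividing, so an overnight rest can remove the mRNA while leaving most of the kinase. Your delivery is clearly working, so I would keep the electroporation as it is and try the following.

1. Run a protein time course. Measure ZAP70 at 24, 48, 72 and 96 hours by western blot or intracellular flow, alongside non-targeting controls, and repeat the calcium assay at the lowest point. Expect to need at least three days. IL-7 at about 1 to 5 ng/ml in all groups helps maintain viability. If the mRNA rebounds first, repeat the electroporation at 48 to 72 hours.

2. Weaken the stimulus. Strong crosslinking can produce a nearly full response through residual ZAP70. Titrate anti-CD3 from about 0.1 to 10 µg/ml with consistent crosslinking, and work near the half-maximal dose. Compare time to onset and the fraction responding, as these can shift before the peak does.

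3. Confirm that the assay detects a proximal block. Pretreatment with 100 nM dasatinib or 10 µM PP2 for about 30 minutes should abolish the anti-CD3 response while sparing the response to ionomycin. This also gives you a positive control for the readout straight away.

The quickest check is to blot any cells left from the overnight time point. Near-normal protein points to timing, whereas substantial loss with normal flux points to the stimulus or sufficient residual kinase.

If protein remains high at 96 hours, activate with CD3/CD28, electroporate the dividing cells and assay about three days later, after at least a day without stimulation. If the cells must remain resting, use Cas9 RNPs and hold them in IL-7 for a week or more, confirming protein loss.

Check protein for your experimental targets too, because any negative results from the overnight protocol could have the same explanation.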